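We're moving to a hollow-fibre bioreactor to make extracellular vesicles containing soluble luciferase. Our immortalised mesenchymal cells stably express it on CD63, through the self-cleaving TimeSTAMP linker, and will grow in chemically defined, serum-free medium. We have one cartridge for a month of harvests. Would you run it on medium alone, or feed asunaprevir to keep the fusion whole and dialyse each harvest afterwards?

People usually ask first about contaminating bovine vesicles, but your medium has no serum to supply them.

My concern is that the second option makes an unfinished product and counts on completing it downstream. Chemistry that proceeds in a living cell can stall in an isolated compartment, where you have little means of reviving it. Should dialysis fail to restore cutting, you'd have a month's worth of anchored luciferase. It would probably still glow, so light output would persuade you that the soluble yield was excellent.

Such a stall, still unexplained, occurs with Cre on this anchor and linker in HEK293-derived cells. Vesicles made under asunaprevir free almost none of it, even when washed and warmed for days. Without drug, they carry free Cre, apparently because cleavage lags behind some of the sorting.

I'd use medium alone, but your cells and cargo may differ, so settle it in flasks first. Compare no drug with 3 µM, blotting equal particle numbers for free luciferase before and after 24 hours at 37 °C. Unless warming adds some, regard each harvest as final and freeze it once purified. If the untreated yield is low, test a C1A/S155D DnaB mini-intein linker before committing the cartridge.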